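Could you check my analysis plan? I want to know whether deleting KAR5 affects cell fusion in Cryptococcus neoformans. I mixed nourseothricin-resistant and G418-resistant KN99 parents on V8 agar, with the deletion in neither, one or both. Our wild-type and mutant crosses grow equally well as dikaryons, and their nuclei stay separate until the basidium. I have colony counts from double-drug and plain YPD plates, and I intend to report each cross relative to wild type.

A double-resistant colony arises when two cells fuse and their product grows. Counts can therefore understate fusion where nuclei normally merge early, as in C. deneoformans, because blocking that step can reduce outgrowth. Your nuclei stay separate until the basidium, so colonies form before Kar5 is needed for karyogamy.

Go ahead as planned. Correct for dilution, divide double-resistant colonies by total colonies on YPD, and divide each mutant frequency by the wild-type frequency. Report that ratio as relative cell fusion, along with its variation between replicates.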